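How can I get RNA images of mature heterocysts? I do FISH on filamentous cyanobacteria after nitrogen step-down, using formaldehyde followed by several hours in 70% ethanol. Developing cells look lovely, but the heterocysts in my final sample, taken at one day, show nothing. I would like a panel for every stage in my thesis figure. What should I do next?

Most people would try harsher permeabilization, assuming that older cells only get harder to label. Try waiting first. With your treatment, heterocysts can label up to around 20 hours, go dark around 24, then label again around 48, perhaps as the envelope grows leaky. Keep the chemistry unchanged and add 32-, 40- and 48-hour collections, because recovery is poorly mapped and may vary by strain. Don't dismiss the late positives as fresh proheterocysts: low pigment and a thick envelope identify mature cells. Report what proportion label, since they could be an aging subset.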